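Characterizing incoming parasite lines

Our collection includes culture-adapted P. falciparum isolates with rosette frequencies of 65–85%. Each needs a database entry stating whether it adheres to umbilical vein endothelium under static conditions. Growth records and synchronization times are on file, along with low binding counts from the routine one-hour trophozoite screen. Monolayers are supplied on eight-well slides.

Start with unpurified rings overnight, and let gravity do the washing.

1. Add 500 µL per well (5% parasitemia, 1% hematocrit, heparin-free endothelial medium). Rings settle before rosetting, whereas mature cells are probably shielded and aggregate if purified.
2. Incubate at 37°C in 5% CO₂ until trophozoites are pigmented, allowing adhesin expression.
3. Remove the chambers and invert the slide on supports in warm, bicarbonate-free RPMI (pH 7.2) for 30 minutes before fixing, because rinsing strips weakly bound cells.
4. Check against identically washed trophozoite starts and nonrosetting controls, since success differs between labs.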